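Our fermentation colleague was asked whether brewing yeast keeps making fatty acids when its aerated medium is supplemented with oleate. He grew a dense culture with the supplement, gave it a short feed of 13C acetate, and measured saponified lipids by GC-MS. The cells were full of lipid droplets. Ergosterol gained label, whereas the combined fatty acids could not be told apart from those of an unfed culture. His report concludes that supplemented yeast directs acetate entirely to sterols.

Oleate may really suppress synthesis, but this experiment cannot establish that. The supplement also swells the unlabelled fatty acid pool. The same amount of tracer spread through ten times as much carbon raises enrichment only a tenth as far, so continuing synthesis could be buried in natural 13C.

He should begin with a sensitivity calculation. Dividing a plausible, independently estimated amount of incorporated tracer carbon by the measured carbon in each pool gives the expected excess. If this is comparable to the spread of unlabelled cultures, he needs 14C, for which natural background is negligible.

A starting recipe is about 10^8 cells in 5 ml of the same medium, with 4 mM acetate and 10 µCi of [1-14C]acetate for 16 hours. Those conditions come from trypanosome work, so he should shorten the incubation as needed to match his feed and confirm that the yeast do not exhaust the acetate. Sugar and amino acids must be the same in all cultures being compared.

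Next he should break the cells, extract the lipids and transesterify them for an hour at 80°C in 40:1 methanol and sulfuric acid. After thin-layer chromatography, he can count the methyl ester and sterol bands. Acetate incorporated is band dpm divided by dpm per nmol of all acetate in the medium, expressed per hour per 10^8 cells. It leaves out lipid made from unlabelled sugar and label lost during synthesis.

Parallel 13C samples remain useful for showing, species by species, which sterols are made, and labelled ergosterol confirms that acetate entered. For fatty acids, the report should say "below detection" and give only a ceiling, calculated from the detection limit and pool carbon. Radiolabel incorporation that is substantial but under that ceiling would fit dilution. Incorporation above it would need a further explanation. Only very low fatty acid counts would support his original conclusion.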